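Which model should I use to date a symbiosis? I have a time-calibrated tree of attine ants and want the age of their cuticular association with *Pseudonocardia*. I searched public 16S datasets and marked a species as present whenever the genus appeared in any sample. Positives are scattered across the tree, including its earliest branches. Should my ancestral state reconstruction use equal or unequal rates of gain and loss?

Recode your tips before choosing a model. Counting every detection can push the origin back by tens of millions of years.

Trace each record to its time in captivity, tissue, detection method and number of colonies. Two kinds cannot establish presence. Laboratory ants may have picked up cuticular *Pseudonocardia* that their species lacks in nature, and long retention in *Acromyrmex* vouches for no other genus. Whole-ant libraries, even from the field, include the gut, where early-diverging attines carry *Pseudonocardia* falling in the same 97% cluster. That could explain your deep positives.

Make species with only those records unknown. Assign presence where wild cuticles are consistently positive. Assign absence where they are well sampled and negative, reporting any captive positives as probably acquired in the laboratory.

Then reconstruct with all records, with field records only, and with field cuticles only, watching whether conflicts vanish and the origin moves. Base your date on the last set. Repeat with rarefied and unrarefied counts, and with sporadic carriers coded each way. Field coverage is geographically narrow, so call the date provisional.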